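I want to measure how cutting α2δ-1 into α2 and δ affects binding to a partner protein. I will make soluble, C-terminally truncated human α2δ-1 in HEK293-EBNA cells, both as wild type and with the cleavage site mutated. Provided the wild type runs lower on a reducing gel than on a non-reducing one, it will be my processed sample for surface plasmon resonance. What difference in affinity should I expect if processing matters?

You could see no difference even if processing matters greatly, because you are likely to be comparing two uncleaved proteins. The soluble wild type from these cells is mostly a single chain. It will still pass your gel check, running about 20 kDa lower after reduction for reasons that remain unknown. Equal affinities would then say nothing about processing, and unequal ones could reflect the mutation itself.

Establish what each sample is before booking the instrument.

Start with a blot of both proteins, each heated equally with and without DTT. Choose a gel that holds on to 10–25 kDa fragments, and detect δ or a C-terminal tag. Do not rely on an N-terminal tag, which accompanies the large chain in either form. In a processed sample, reduction moves the signal out of the main band into a small one. In your wild type, expect the shifted main band to keep it. Any faint signal near 25 kDa is probably δ from a minority of cleaved molecules.

Next, leave each protein overnight at 4 °C in PBS, with and without 10 mM DTT. Desalt, then measure intact masses by linear-mode MALDI-TOF using sinapinic acid. Compare each reduced sample with its own unreduced partner, since a sequence mass leaves out the glycans. A processed protein would shed its δ segment, roughly 11 kDa depending on the construct, plus any attached glycans or tag. Expect your wild type to stay essentially the same. Should mass and blot disagree, first try a denaturing reduction, as incomplete reduction could mask cleavage.

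These checks identify the dominant form without giving an exact proportion. Admit a preparation to the processed arm only when its main species loses both the C-terminus and the corresponding mass. If your wild type keeps them, report its affinity as that of mostly uncleaved protein, and postpone the comparison until you have material that passes both tests.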